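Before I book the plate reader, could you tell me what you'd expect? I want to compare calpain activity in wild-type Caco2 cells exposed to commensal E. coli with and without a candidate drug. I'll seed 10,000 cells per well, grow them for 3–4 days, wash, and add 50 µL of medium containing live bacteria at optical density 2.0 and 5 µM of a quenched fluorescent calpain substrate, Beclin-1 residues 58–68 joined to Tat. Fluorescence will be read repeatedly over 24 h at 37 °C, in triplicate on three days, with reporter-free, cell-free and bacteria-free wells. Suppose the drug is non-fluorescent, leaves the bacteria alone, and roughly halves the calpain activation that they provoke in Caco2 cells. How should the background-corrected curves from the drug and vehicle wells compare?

Let's sketch what accumulates in a well. Tat carries the reporter into cells, calpain separates fluorophore from quencher, and product builds up. The slope therefore reflects cleavage rate, while the height records cleavage so far. We have basal cleavage plus a bacterially provoked component, and the drug halves only the latter.

Could the bacteria cut the reporter themselves? They are numerous, roughly tens of millions per well. However, their surface protease OmpT prefers paired basic residues, which occur in Tat rather than the acidic Beclin stretch, and cutting outside the dye pair would not release fluorescence. To hide the drug effect, bacteria would have to dominate cleavage or exhaust the substrate. We have no particular reason to expect that, and cell-free wells containing bacteria and reporter will measure their contribution.

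Next we consider the long incubation. This many bacteria will consume nutrients and acidify 50 µL within hours, stressing the cells and dimming a fluorescein-type label, while evaporation adds drift. This could considerably distort the late curves. But the drug leaves the bacteria alone, so both arms face much the same conditions, and shared dimming changes their height without changing their order. We should limit evaporation, use medium buffered for the reader's atmosphere, and give most weight to the period when the monolayer is intact.

We expect both corrected curves to rise, with the drug curve climbing more slowly and lying below vehicle. After accounting for cell-free cleavage and subtracting the basal signal in bacteria-free wells, the drug's early slope should be roughly half the vehicle's. With only a blank subtracted, it will be more than half because basal cleavage remains. We would compare those early slopes, since the curves may flatten or draw together by 24 hours.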